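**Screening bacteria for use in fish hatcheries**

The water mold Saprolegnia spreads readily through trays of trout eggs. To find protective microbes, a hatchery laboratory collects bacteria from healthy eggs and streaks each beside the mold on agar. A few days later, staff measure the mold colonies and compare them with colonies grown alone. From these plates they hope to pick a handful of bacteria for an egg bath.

Subculture the mold from every plate after the pairing, and select bacteria on its recovery as well as its inhibition. Diameter alone cannot separate dead hyphae from arrested ones that will grow again once the bacteria wash away. It can also hide a bacterium that kills only after the colony has spread.

Use at least two mold strains in triplicate, because lethality toward one may not extend to another. Include mold-only plates and a non-antagonistic bacterium, since merely having a neighbor reduces growth.

Before controls reach the rim, calculate inhibition as 100 × (C − T)/C, where C and T are diameters alone and paired. Then cut matching plugs from a fixed position, clear of the streak, and place them on fresh agar. When controls have grown well, divide each plug's outgrowth by control outgrowth and multiply by 100. Zero suggests killing, unless bacteria came along and are still suppressing the mold.

Favor safe bacteria that largely prevent recovery of one strain and inhibit the rest beyond the inactive neighbor. Test strong reversible inhibitors on eggs too, because plates cannot establish which type protects better.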